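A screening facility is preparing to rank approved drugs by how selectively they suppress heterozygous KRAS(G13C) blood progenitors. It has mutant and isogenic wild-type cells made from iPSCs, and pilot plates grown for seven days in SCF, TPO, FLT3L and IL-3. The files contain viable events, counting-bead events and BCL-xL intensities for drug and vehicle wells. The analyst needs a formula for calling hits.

Begin with the cytometer. It samples about the same fraction of cells and beads, so the viable count is N = viable events × beads added / bead events.

That count reflects division and death. With average rates b and d, N = N₀ × exp[(b − d)t]. Mutants generate progenitors less efficiently, so sort lineage-negative CD34+CD43+ cells and plate the same N₀. The mutant-to-wild-type ratio then becomes R = exp[(Δb − Δd)t], where each difference is mutant minus wild type.

Crucially, both differences depend on the cytokines. In SCF plus FLT3L, mutants cycle more and die less, which favors R above one. With IL-3, expect R below one before any drug is added. An inert compound could therefore look selective on these plates.

To remove that baseline, write each treated count as its own genotype's vehicle count multiplied by a drug effect, f. Then R(drug) = R(vehicle) × f(mutant) / f(wild type). Selectivity is therefore S = R(drug) / R(vehicle). BCL-xL cannot substitute for d, because it is measured in survivors and can be raised in a losing population.

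The procedure follows from this reasoning:

1. Measure vehicle R with single cytokines, SCF plus FLT3L with and without IL-3, and the full cocktail.
2. Check that EdU incorporation and Annexin V/7-AAD or sub-G1 measurements explain the counts, retaining dying cells in the death analyses.
3. Choose the medium. Lean medium exposes the mutant advantage, but poor viability may make screening too noisy. Rich medium supports screening while handicapping mutants.
4. Call hits where S is reproducibly below one and the drug reduces mutant yield.
5. Compare any follow-up expression data after culture and within donors, since fresh genotypes look alike and donor background dominates.

Evidence is limited and varies among laboratories. Establish R in your own independent differentiations, and retest before extending it to primary cells, other alleles or animals.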